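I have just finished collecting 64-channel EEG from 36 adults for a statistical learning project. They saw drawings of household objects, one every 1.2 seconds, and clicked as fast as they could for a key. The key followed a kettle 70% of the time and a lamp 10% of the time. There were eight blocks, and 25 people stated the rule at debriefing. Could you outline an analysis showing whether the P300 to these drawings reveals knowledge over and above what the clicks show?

Your answer rests on two contrasts, in steps 3 and 4. Kettle minus lamp alone is ambiguous, since people who know the rule act on it intermittently, and the larger P300 may belong only to trials where they do.

1. Label each cue preceding a correctly detected key with that response time (RT). Treat blocks 1–4 and 5–8 separately, and likewise the aware and unaware participants.

2. Average parieto-occipital voltage over 300–600 ms for the P300. Track preparation with the central contingent negative variation over 600–900 ms. Both finish before your next drawing.

3. Ask whether the cue matters when RT is equal. For each lamp trial, find that person's unused kettle trials within the RT tolerance and select the nearest in time. Calculate mean(kettle − lamp) at tolerances of 5, 10 and 15 ms.

4. Ask whether RT matters when the cue is identical. Cut each person's kettle trials into RT thirds, pair trials from the outer thirds, and calculate mean(fast − slow).

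5. Plot these against the unmatched effect, obtaining confidence intervals by resampling participants. Search other electrodes and times with cluster-based permutation tests.

6. Audit the pairs. Confirm that the RT distributions overlap and little imbalance remains. See who supplies the matches, as people who ignore the kettle are easiest to match. If any pairs span participants, repeat without them. A similar speed effect in your 11 unaware participants would suggest general alertness.

A vanished matched effect, together with a speed effect resembling the original, points to proactive cue use. In that case, rely on debriefing or forced choice for knowledge. A matched effect present at every tolerance supports sensitivity beyond RT.

Keys rarely follow lamps, so distrust individual scores and allow for a small undetected effect. Sorting by RT also cannot demonstrate cause. The evidence is modest and inconsistent across labs, so check which pattern your sample actually follows.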